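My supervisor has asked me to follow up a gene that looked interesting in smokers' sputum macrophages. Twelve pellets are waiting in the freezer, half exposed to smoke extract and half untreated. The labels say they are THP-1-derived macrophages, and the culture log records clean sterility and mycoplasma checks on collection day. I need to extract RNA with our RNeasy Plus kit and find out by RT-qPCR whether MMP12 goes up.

A hasty answer would blame bacteria that these pellets do not contain and add needless processing. Actual sputum can leave bacterial DNA in the RNA, probably because the bacteria survive lysis. There I would vortex for 5 minutes with 0.5–1.0 mm ceramic beads before the gDNA eliminator. My macrophages come from a clean cell line, so the buffer will release the DNA for the column to catch. I will lyse, shred, run the eliminator and purify as usual, then compare MMP12 against stable reference genes.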